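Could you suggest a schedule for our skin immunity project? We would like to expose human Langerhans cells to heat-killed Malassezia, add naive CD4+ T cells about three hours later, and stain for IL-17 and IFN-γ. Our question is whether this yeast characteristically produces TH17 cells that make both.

Start with 48 h of priming, and make 3 h your control. Monocyte-derived dendritic cells given curdlan or killed Candida yield about three quarters co-producers among IL-17+ cells after 3 h, owing to scarce active TGF-β, but a fifth after 48 h. That is unproven for your cells and yeast, but don't assume three hours is safe.

Culture both arms 1:1 for five days. Test whether 20 ng/ml active TGF-β1 reverses any short-arm co-production before attributing it to Malassezia, and name the priming time in each claim.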